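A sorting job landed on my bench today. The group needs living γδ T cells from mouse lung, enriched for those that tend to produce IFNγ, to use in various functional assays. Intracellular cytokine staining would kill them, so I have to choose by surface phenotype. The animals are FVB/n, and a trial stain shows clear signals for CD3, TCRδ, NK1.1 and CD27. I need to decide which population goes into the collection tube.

Which γδ subset NK1.1 marks depends on the mouse strain. It leans towards CD27⁺, IFNγ-biased cells in C57BL/6J, but towards CD27⁻, IL-17-biased cells in FVB/n, particularly lung Vγ6⁺ cells. Selecting on it here would probably hand me mostly the opposite of what I want.

I will therefore take every live CD3⁺ TCRδ⁺ singlet above the CD27 fluorescence-minus-one boundary, leaving NK1.1 out of the decision. Since the supporting data are sparse and CD27 gives only enrichment, I'll stimulate a spare aliquot and check IFNγ against IL-17A.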